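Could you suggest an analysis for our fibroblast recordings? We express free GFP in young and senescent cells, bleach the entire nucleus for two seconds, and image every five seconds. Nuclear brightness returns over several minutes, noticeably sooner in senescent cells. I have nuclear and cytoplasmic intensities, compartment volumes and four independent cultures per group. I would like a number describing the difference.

Most people would fit one component, which can mislead when a spot refills from elsewhere in the nucleus. There, a few slow molecules stay in the beam, bleach more deeply and drag down the fitted diffusion coefficient. Findings on such a pool of free GFP are mixed, so spot experiments need their own residual check.

You bleached the entire nucleus, however. Fresh signal must cross the envelope, which takes minutes and is much slower than mixing inside. You are measuring exchange, and the ordinary single exponential is appropriate.

1. Subtract background and divide nuclear by cytoplasmic intensity at each time, which also cancels shared imaging losses.

2. Fit R(t) = R∞ − (R∞ − R₀)exp(−t/τ), where R₀ and R∞ are the initial and final ratios, and look over the residuals.

3. Compare the apparent exchange rate, 1/τ, between groups, resampling cultures for confidence intervals.

Report compartment volumes alongside the rates, since cell geometry affects refilling even when the envelope is equally permeable. There is no reason to add a slow nuclear pool.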